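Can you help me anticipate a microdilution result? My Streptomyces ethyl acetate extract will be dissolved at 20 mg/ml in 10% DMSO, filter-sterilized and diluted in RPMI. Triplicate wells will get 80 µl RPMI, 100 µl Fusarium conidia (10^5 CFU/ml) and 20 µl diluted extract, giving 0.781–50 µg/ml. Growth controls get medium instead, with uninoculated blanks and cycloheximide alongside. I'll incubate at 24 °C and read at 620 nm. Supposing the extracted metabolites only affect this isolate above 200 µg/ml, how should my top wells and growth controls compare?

Your top wells should grow about as well as the growth controls, with similar blank-corrected readings at 620 nm. The highest concentration, 50 µg/ml, is only a quarter of the level above which the metabolites begin to act, so you should see no dose response across the series.

The growth controls lack DMSO, so it is reasonable to ask whether solvent could depress growth in the extract wells. However, going from 20 mg/ml to 50 µg/ml is a 400-fold dilution, which takes the DMSO from 10% to 0.025%. Inhibition of fungal growth generally takes roughly 1% or more, about forty times what your top wells contain, so the mismatch will not produce a noticeable difference.

Expect turbid extract and control wells that agree within replicate scatter, clear blanks, and reduced growth with cycloheximide if the isolate is susceptible at the dose used. You would report the MIC as greater than 50 µg/ml, meaning that the extract was inactive over the range tested.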